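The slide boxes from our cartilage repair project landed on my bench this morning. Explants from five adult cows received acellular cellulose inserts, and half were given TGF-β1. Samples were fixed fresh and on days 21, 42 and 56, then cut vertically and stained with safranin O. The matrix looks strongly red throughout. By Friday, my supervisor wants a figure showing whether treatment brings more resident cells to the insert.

Cells on these inserts probably escape mainly from the articular surface as it wears away in culture. Protecting the matrix could therefore lower colonization, and strong staining won't exclude delamination.

Every coded section needs two readings from me: insert cells and erosion (0 smooth, 1 lamina splendens gone, 2 moderate, 3 surface entirely gone), with fresh samples as baseline. Reports of this link conflict, so I'll check it by plotting explant averages together. Beside the raw comparison, I'll tentatively compare same-day explants of similar grade, if any exist. Sparse inserts beside smooth cartilage would suggest protection, leaving attraction possible.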